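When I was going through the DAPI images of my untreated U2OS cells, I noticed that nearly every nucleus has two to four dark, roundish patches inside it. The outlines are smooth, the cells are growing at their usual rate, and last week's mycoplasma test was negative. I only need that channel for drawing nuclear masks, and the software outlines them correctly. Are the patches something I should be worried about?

No, those are almost certainly nucleoli. They are packed with RNA and protein but contain relatively little DNA, so they look dark with DAPI, and two to four per nucleus is normal for U2OS.

Since your outlines are correct, carry on. Just check that the masks are solid, and turn on "fill holes" if any patches are being cut out, so that they don't skew your area or intensity measurements.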